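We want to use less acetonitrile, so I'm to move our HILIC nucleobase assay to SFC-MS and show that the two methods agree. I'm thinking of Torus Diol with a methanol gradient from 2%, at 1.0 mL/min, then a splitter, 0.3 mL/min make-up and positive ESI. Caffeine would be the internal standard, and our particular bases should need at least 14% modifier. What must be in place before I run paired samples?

Agreement will depend on my caffeine areas, and this draft would make them poor. A 2% start on Diol gives about 15% RSD for that early peak even with make-up running and retention perfectly steady. A pulsing spray at high CO2 content is the best guess as to why. That noise would widen the differences between paired results, and I might reject SFC over one gradient setting.

Nothing is validated on the SFC side yet, so I can simply begin at 10%. That is still below what my bases need, and it shortens the gradient. The promise of tighter areas with the separation intact has little formal backing, so I want my own numbers.

I'll inject a mixed standard six times at 2% and six at 10%, then tabulate MS and UV area RSDs for caffeine and one later base. Scatter in caffeine's MS trace alone would point to the MS end. If UV is noisy too, or 10% changes nothing, I'll go through diluent, injection volume, points per peak and integration. Provided caffeine improves and the first bases stay apart, I'll compare HILIC against the 10% method.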